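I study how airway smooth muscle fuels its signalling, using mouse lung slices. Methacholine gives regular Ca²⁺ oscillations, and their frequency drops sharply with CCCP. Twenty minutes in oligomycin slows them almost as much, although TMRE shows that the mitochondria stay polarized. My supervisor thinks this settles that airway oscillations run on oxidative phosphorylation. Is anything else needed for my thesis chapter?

**Accepted answer:** Yes, you need an antioxidant arm and a measurement of reactive oxygen species (ROS). When the synthase is blocked in polarized mitochondria, electrons back up and leak more readily to oxygen. The resulting ROS can slow oscillations even when ATP is adequate, and TMRE won't reveal that.

Prepare slices for vehicle, 1 µM oligomycin and 1 µM CCCP, then duplicate all three groups with the mitochondrial antioxidant MitoTEMPO at 10 µM. For each slice, calculate 1 − (frequency after/frequency before). Average within each mouse and test directly whether MitoTEMPO lowers that value for each drug. Load matched slices with a general ROS indicator as well as a superoxide probe, since the latter can overlook a rise.

If oscillations survive oligomycin once ROS are held down, they probably don't require mitochondrial ATP synthesis. Continued suppression by CCCP would then suggest depolarization. If neither group improves, make sure ROS really stayed low, and quantify ATP before holding it responsible.

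This reasoning comes from arteries, where reports disagree, so treat it as something to test in airways.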